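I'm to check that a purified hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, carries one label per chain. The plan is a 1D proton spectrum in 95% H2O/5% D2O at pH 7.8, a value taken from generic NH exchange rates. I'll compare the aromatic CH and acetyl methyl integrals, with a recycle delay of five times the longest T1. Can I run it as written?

Incomplete relaxation is the usual threat to integrals, but that delay takes care of it.

What catches my eye is a condition chosen from other compounds' behavior. Such estimates lean toward the compounds behind them, and can put an unusual molecule far from its best conditions. That applies to this linker: seeing its aniline NH and opened-ring amide NH together works best at a reported pH of 9.4, where generic rates would write the amide off. At 7.8 the pair may well be below its best.

Could that change my answer? Only if an NH intensity entered the ratio, and everything I'm counting is bound to carbon. I'll run at pH 7.8 as planned and look for four aromatic protons per six methyl protons.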